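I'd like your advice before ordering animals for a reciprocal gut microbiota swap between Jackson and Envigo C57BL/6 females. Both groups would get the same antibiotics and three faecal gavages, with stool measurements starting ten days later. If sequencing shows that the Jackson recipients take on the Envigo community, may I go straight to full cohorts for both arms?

Expect the other arm to fail. Jackson microbiota barely establishes in gavaged Envigo mice, and their own community rebounds. Co-housing shortens Taconic-to-Jackson transfer from about a week to a day in stool, but don't assume it overcomes direction.

Follow a few recipients each way for four weeks, with your intended method and housing, including day ten. Compare donor-specific and native 16S variants with untreated animals from each supplier, because total load recovers regardless of engraftment. Order full cohorts for whichever arms prove donor-like on your measurement day.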